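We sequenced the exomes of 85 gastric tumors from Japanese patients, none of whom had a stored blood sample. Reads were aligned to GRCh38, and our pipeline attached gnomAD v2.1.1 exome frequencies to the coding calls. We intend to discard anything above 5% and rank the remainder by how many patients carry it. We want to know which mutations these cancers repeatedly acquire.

Tumor calls mix acquired mutations with inherited alleles. An inherited allele is removed only if the database lists it above 5%. An unlisted allele of frequency p therefore survives in roughly 1 − (1 − p)² of patients, or 75% when p = 0.5, mimicking a hotspot. Even huge databases omit common alleles, so absent never implies rare.

Keep blanks distinct from zero, and remove variants exceeding 5% in any current ancestry-matched exome, genome or local resource. Upgrading to v4.0 exomes alone may remove about a quarter more. Evidence for that figure is limited, so run both releases on identical calls.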